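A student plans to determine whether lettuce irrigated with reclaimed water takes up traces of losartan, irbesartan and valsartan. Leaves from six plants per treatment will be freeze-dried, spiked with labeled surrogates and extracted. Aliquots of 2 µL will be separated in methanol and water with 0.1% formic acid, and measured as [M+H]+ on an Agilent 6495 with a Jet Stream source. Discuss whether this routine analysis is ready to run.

Model answer. The question is one of presence or absence, so its answer depends on sensitivity, yet the plan adopts a customary additive without comparison. The additive that seems chemically obvious for an ion is not necessarily the one that yields most of it. The penalty depends on compound class and remains invisible while only one additive is used.

All three analytes are sartans, for which formic acid can forfeit about nine tenths of the attainable response. Surrogates correct for losses but cannot reveal a peak buried in noise. The student could therefore mistake modest uptake for none.

The plan needs a preliminary test of 1 mM ammonium fluoride, which on this source can raise the [M+H]+ response of most sartans approximately tenfold. This cannot be deduced from their acidity, since acidic herbicides and perfluorinated acids in negative mode change by only 20–40%. Its mechanism is unknown, and the factor is an estimate to verify for each drug.

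The student should compare mean areas from replicate 5–10 ng/mL standards under both additives, with thorough flushing and wide acquisition windows. Better detectability should be confirmed from the concentration giving a signal-to-noise ratio of 10 on the weaker transition. Finally, because leaf extract may behave differently from solvent, the matrix effect should be calculated as 100 × (spiked extract area − unspiked extract area) / solvent standard area, aiming for 80–120% before the samples are run with fluoride.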